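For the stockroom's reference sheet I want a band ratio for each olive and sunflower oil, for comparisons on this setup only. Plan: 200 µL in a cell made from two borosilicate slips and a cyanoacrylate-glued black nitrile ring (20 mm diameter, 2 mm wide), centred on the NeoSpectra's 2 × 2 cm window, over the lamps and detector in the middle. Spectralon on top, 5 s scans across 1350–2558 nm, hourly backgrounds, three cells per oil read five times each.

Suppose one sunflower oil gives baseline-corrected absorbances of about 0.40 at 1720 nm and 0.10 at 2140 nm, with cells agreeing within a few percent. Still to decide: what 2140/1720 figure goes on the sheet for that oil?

Let's follow the light. It goes up through glass and oil, scatters off the Spectralon and returns, so we see whatever absorbs along that path. Oil gives a C–H overtone near 1720 nm and a band associated with cis double bonds near 2140 nm.

Could the ring or glue supply those signals? Both contain C–H bonds, and identical cells would repeat the error, so agreement alone doesn't clear them. But the ring leaves an opening about 16 mm across, putting it roughly 8 mm from the centre where we illuminate and collect. Black rubber also returns very little light, and any it intercepts mostly produces a broad offset that baseline correction removes. To shift our ratio by 10%, we would need a band of about 0.01 at 2140 nm, which is implausible from a peripheral glue line. Without oil, we would expect an almost featureless spectrum at these two positions.

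Reflections from the slips could compress the stronger band somewhat. That would matter for transferring the ratio to another instrument, but here it is a consistent part of the setup.

So we take 0.10/0.40 and enter 0.25 for that oil, noting the cell and baseline method and that it applies to this setup only.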